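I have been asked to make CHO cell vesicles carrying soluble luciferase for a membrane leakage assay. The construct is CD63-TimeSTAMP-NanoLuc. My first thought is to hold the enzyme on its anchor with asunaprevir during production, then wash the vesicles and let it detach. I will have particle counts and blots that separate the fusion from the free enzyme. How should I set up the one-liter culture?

An enzyme stuck to the membrane cannot report leakage, so I need to know that it comes off. With CD63-TimeSTAMP-Cre in Expi293F vesicles, it does not come off after production in asunaprevir, despite washing and days of warmth, whereas drug-free production gives free cargo. My cells and cargo differ, so I should spend two small cultures before committing a liter.

I will make batches with 0 and 3 µM asunaprevir, harvest at about 48 hours and purify them identically. From each, I will blot equal particle numbers before and after 24 hours at 37 °C. The number to rank is free NanoLuc per particle. Total luminescence would mislead me, because tethered enzyme also glows.

An additional culture expressing unanchored NanoLuc will show how much gets in without CD63. I also need protease digests with and without detergent, since luminal enzyme should survive only while the membrane is intact.

The liter will get asunaprevir only if the treated pilot yields more protected free enzyme, and a warm incubation only if the free band grows. Otherwise I will produce it drug-free and use it as isolated.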